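Bark just above a citrus graft can contain greening-bacterium DNA while the shoot's leaves stay negative. The infected rootstock probably supplies bacteria, which PCR detects alive or dead, so an apparently resistant shoot gets scored as susceptible.

A root cell can similarly glow without expressing its reporter gene, because free fluorescent protein enters through channels from next door. The gene's territory looks too wide. In each case, detectable material misleads by turning up beyond its source.

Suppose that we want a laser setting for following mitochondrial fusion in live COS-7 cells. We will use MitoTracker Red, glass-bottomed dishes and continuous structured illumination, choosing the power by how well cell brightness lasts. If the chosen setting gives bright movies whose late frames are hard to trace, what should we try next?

Brightness is standing in for location here, and a mobile marker can keep one while changing the other.

| | Source | Destination | Overestimate |
|---|---|---|---|
| Citrus | Probably rootstock | Stem | Susceptibility |
| Root | Expressing cell | Neighbours | Expression domain |
| Movie | Mitochondria | Endoplasmic reticulum | Usable signal |

Unlike the plant cases, observation itself drives this transfer: light damages mitochondria, releasing dye that still fluoresces. Cells may even brighten initially, so settings or dyes can be misranked.

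Reanalyse every power with masks redrawn in each frame, ending the curve where they can no longer exclude reticulum. Display mitochondrial and whole-cell retention together. Choose by mitochondrial retention, with separate scores for off-target staining and for frames until mitochondria widen by 25%.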